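Heating coated carbon nanotubes in oxygen is meant to reveal how much polymer they carry, from the weight that burns away. With polyamine coatings, some tube carbon probably burns as well and is booked as polymer.

Counting a gland's RNA reads is meant to reveal its most abundant peptides. Some genes, for reasons unknown, yield mostly reads from a noncoding tail and rank undeservedly high. The mechanisms differ, but both tallies take in extras.

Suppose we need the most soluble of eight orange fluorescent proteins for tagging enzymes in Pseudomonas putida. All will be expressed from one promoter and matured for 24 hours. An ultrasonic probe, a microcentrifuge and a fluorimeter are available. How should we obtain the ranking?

Equating a whole fraction with one constituent inflates that constituent by whatever else gets in. Aggregates that still fluoresce could enter our supernatant as tube carbon and tail reads enter those tallies. In E. coli, sonication can put them there, probably by shattering them, so insoluble tags look usable. Reports conflict, and Pseudomonas needs its own test.

Leave the probe out of the ranking. Extract in mild detergent, starting with 4 mL of B-PER per gram for 15 minutes, then spin above 20,000 × g for 10 minutes. Compare the proportions of fluorescence extracted, counting the resuspended pellet in each total. To validate this, confirm that mEGFP extracts well and sonicate some duplicates. A candidate that improves sharply when mEGFP doesn't may be aggregated.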